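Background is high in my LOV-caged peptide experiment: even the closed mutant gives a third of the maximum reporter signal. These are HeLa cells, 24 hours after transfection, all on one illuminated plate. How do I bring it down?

Start by expressing less of the caged peptide. Even a closed LOV domain opens some of the time, so overexpression can expose enough peptide to drive the reporter. Try 3, 10 and 30 times less plasmid, keeping total DNA constant with empty vector, and choose the best ratio of lit to dark signal.

On the same run, include reporter-only and inactive-peptide wells, plus a duplicate plate kept in foil and handled under red light. These separate the other causes:

- If reporter-only wells are already high, the background comes from the reporter or endogenous pathway. Use less reporter, and reduce serum if the pathway responds to it.
- If the closed mutant is high only on the lit plate, check for heating and reduce the light with short pulses. Check the mutation too, since helix-stabilising mutants still respond to light, and even C450 mutants can under prolonged exposure. In AsLOV2, try Q513L, which disrupts the relay from the flavin to the Jα helix. It may not lock every construct, particularly a peptide cage, so check that its signal on both plates matches wild type in the dark.
- If it stays well above the inactive peptide in the dark at low expression, the cage is leaky. Embed the peptide further into the Jα helix, testing a few positions, or add the stabilising G528A and N538E mutations.

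If the reporter accumulates, reading earlier or using a destabilised version also helps, because leak builds up from the moment expression starts. Your fallback is a weaker-binding peptide, which trades some maximum signal for lower background.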